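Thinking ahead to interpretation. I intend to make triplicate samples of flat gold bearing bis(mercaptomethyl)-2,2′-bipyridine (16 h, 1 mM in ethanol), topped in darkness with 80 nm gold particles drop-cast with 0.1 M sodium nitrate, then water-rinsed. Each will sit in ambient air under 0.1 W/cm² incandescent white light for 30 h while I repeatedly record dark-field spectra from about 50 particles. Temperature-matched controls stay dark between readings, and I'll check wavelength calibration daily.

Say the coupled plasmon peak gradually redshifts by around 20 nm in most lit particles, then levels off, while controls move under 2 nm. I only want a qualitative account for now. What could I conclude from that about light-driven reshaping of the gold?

Let's draw a particle sitting about a nanometre above its mirror. Its coupled mode redshifts if the bottom facet widens, the gap narrows or the gap's refractive index rises. Our controls put drift and dark ageing below 2 nm, and local heating at 0.1 W/cm² is far below a degree, so we have an effect of light itself.

Could we be damaging the monolayer instead of moving gold? The gap concentrates the field, and thinning by roughly one or two ångströms could give this shift. But the lamp supplies very little of the ultraviolet that bipyridine absorbs or that readily photo-oxidises thiolates, and the gap enhancement lies mainly in the red and near infrared. Losing molecules at fixed spacing would lower the index and shift us blue, while extensive breakdown should give erratic jumps as particles touch the mirror. A smooth, shared shift to a plateau fits more naturally with mobile, ligand-bound gold atoms widening the facet until it stabilises. Subtle molecular change remains possible, but is less likely to be the main cause.

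We can conclude that light alters these junctions, most probably by moving gold to widen the facet or narrow the gap. That is a reasonable qualitative account, although peak position alone doesn't establish the geometry or tell us which surface supplies the atoms.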